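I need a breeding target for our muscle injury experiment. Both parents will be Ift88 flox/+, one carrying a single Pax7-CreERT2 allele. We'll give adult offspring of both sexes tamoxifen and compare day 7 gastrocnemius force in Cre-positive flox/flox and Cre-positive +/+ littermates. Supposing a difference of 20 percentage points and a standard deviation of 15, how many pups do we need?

My controls undergo plenty themselves, and a comparator with effects of its own can distort the difference I'm budgeting for. A decayed nitric oxide donor, meant as a blank in brain slices, can nearly silence receptor responses, probably through its breakdown products.

The equivalent here would require controls that lose an allele. Deleting even one Ift88 copy in muscle stem cells can impair ciliation and regeneration, shrinking the apparent knockout effect. But only the parents are flox/+. My controls have nothing floxed, and they match the knockouts for Cre and tamoxifen.

The ordinary calculation stands: 16 × (15/20)² gives nine mice per group for 80% power. Each genotype makes up an eighth of the offspring, so I'll breed about 72 pups.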